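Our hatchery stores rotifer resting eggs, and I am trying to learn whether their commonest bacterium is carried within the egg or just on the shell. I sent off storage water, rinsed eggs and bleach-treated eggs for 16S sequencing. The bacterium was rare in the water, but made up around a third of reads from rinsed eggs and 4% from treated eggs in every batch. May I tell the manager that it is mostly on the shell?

For now, give your manager both percentages and say that it is closely associated with the eggs, with its location unresolved. Shell bacteria would decline like this, but so might an internal bacterium if bleach damages its DNA or removes an abundant external stage. Matching batches cannot separate those possibilities. The evidence for this is slight and comes from algae, so check your eggs directly. Have sections of many unbleached eggs labeled with a taxon-specific fluorescent probe, include an antisense control, and use confocal stacks to see which side of the shell holds the signal.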